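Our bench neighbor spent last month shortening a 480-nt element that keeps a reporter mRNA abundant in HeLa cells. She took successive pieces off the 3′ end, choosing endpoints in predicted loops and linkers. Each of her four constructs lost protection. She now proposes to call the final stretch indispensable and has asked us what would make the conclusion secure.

The natural first move is to repeat the assay and add another cut nearby. Neither settles the question. Repeats test the same molecules, and a nearby cut may preserve the same troublesome remnant. If her endpoints leave part of an optional domain, that part could pair with the core and inactivate all four constructs. Choosing unpaired endpoints does not rule this out.

We would ask her to mark where each predicted domain begins and delete it outright, ending several constructs 5–10 nt apart just upstream of that point. For each, she should subtract the empty reporter's RNA level and divide by the difference between the full element and the empty reporter. The spread of those controls should determine what counts as active.

If a shorter construct works reproducibly, it overrides the four longer failures, and the shortest such construct marks her provisional boundary. She can stop once deeper cuts keep failing through the next complete domain.

It is unclear how common this behavior is, or whether misfolding causes it. Without any recovery, she can keep her boundary.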